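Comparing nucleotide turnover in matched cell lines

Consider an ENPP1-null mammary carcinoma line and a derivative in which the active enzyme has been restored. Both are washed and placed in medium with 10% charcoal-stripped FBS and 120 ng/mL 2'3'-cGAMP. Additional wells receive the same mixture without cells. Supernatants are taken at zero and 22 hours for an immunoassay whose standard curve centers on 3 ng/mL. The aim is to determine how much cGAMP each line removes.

Begin by predicting which wells contain active enzyme. Only those with the restored line are expected to. Untreated FBS degrades cGAMP, but its charcoal-stripped counterpart can lack this activity, even though the treatment is designed to extract small lipophilic compounds. The null-line and medium-only wells should thus finish near 120 ng/mL. Treating them as depleted and assaying them neat would load roughly forty times the curve's central value.

Dilute these samples, and all starting samples, by 120/3, which gives 1:40. For the restored line, where substantial breakdown is likely, include 1:4 and undiluted samples as well. Correct for dilution and express each endpoint as a fraction of its starting value. Divide the fraction for each line by that for medium alone, and subtract from one to obtain the loss attributable to cells.

The medium-only wells also qualify the serum, a necessary check because the evidence extends to just one commercial preparation. Loss there points to the lot. Unexpected loss with null cells, when medium alone is stable, suggests residual ordinary serum from incomplete washing.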